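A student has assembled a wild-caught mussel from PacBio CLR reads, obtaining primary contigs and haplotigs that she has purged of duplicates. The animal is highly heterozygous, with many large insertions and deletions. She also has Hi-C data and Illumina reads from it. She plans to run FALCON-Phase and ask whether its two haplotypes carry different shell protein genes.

**What should she change first, and why?**
She should edit the placement script to report every placed haplotig from zero to its full length, still locating it by alignment. The default keeps only aligned spans, silently dropping haplotype-specific ends that can total tens of megabases.

**How can she verify retention?**
She should run Merqury before and after phasing, pooling both phases. Missing half-depth read k-mers should barely increase, although this cannot prove correct positioning.

**Which output should she compare?**
She should align unzip-style haplotigs to the phased primaries, because pseudohaplotypes copy primary sequence wherever haplotigs are lacking.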